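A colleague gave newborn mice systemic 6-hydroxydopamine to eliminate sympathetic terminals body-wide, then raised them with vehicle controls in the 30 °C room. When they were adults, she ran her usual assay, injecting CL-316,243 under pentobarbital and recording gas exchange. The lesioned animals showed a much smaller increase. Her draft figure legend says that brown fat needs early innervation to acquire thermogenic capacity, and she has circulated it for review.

That legend may blame brown fat for an effect of anesthesia. Pentobarbital probably restricts oxygen supply more severely after widespread sympathetic loss, although direct proof is lacking. She should rerun the comparison in unanesthetized mice, allowing 90 minutes of acclimation at 33 °C and giving saline first to assess handling. After they settle, she should inject 1 mg/kg CL-316,243 subcutaneously and measure the sustained increase, around 40–180 minutes later. Any surviving gap needs confirmation by ex vivo brown fat respirometry before she calls it a tissue defect.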